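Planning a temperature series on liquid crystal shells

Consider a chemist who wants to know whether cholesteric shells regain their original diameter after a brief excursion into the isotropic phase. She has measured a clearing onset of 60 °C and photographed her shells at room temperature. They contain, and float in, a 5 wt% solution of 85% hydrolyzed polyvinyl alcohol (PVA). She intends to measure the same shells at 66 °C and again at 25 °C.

The planned thermal history determines the stabilizer. Grades of 80–89% hydrolysis serve shells that remain cholesteric, but cooling from the isotropic phase can destroy such shells in seconds, leaving nothing to measure.

She should therefore prepare both aqueous phases from 98–99+% hydrolyzed PVA at 5 wt%, dissolved at 90–95 °C. High hydrolysis preserves the shells and largely or entirely prevents the anchoring change near clearing.

Because this rule is not established for all liquid crystals, she should first count intact shells in an aliquot before and after one complete excursion.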